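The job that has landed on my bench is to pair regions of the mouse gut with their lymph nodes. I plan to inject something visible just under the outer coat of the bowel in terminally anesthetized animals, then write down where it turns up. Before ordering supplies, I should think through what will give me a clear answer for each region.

A node changes color because lymph brings it tracer, so my map requires a tracer that both stays local and drains. In mouse gut, Evans blue and Chicago blue spread too widely, while Pelikan India ink does not visibly drain. AMI Chinese calligraphy ink keeps to its site and marks one or two nodes in seconds. The evidence is qualitative, with a single product per ink type, which is my reason to buy that very one. I'll inject 10 µl of AMI ink subserosally during non-recovery surgery and score the nodes at 1 minute.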